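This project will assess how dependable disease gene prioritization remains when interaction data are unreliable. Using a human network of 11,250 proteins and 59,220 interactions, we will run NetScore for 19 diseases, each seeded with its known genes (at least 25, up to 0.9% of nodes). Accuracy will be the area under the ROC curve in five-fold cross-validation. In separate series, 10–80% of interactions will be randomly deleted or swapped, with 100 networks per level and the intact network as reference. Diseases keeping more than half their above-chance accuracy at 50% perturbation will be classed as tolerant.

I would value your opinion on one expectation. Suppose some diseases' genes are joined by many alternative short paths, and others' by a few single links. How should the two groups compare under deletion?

Diseases whose genes are joined by many alternative short paths should lose accuracy more slowly and be classed as tolerant more often.

NetScore passes scores from seeds along multiple shortest paths, so a held-out gene can keep a high rank while some routes survive. At 50% deletion, a single two-step path survives only 25% of the time, whereas at least one of five independent two-step paths survives about 76% of the time. Genes relying on single links will therefore lose their support earlier and vary more between replicate networks. Because tolerance is measured against each disease's own baseline, the comparison is reasonable. Both groups should decline as deletion approaches 80%.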